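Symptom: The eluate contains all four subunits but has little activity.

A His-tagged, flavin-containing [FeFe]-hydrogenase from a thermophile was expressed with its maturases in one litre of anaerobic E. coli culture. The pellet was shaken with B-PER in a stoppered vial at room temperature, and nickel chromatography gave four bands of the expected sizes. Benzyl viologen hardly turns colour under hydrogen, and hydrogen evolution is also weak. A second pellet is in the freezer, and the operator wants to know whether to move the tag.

Likely cause: The extraction may have inactivated the enzyme. Detergent lysis can lower the activity of such a complex by well over tenfold while leaving it purifiable. Good bands therefore cannot rule out damage during lysis.

Remedy: Process the spare pellet by sonication with DTT and FMN before changing the tag or maturases. Concern about aeration should not deter you, because nitrogen and argon handling can preserve activity on the bench.

1. Make 50 mM Tris-HCl at pH 7.5 with 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Saturate this and all other buffers with nitrogen.
2. Flush the pellet with argon, suspend it in about 10 mL, add lysozyme and DNase I, and flush again.
3. Sonicate in ice water under argon with the tip submerged, staying below 10 °C. Use about 20% amplitude and alternate 5-second pulses with 5-second rests. For this volume, 3–5 minutes of pulses is an untested starting point, so stop when protein release or activity plateaus.
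4. Flush the extract with argon, seal it and centrifuge at 20,000 × g for 20 minutes at 4 °C.
5. Purify promptly on nickel resin equilibrated in the buffer minus FMN.

Verification: Determine specific activity in both extract and eluate. Monitor benzyl viologen at 578 nm and 37 °C in hydrogen-saturated buffer against a nitrogen-saturated control, beginning with about 20 µg of purified protein. Confirm by measuring hydrogen production from reduced methyl viologen. Activity with natural partners needs a separate assay.

Limits: Support comes from only one enzyme, and detergent damage has not been separated from oxidation or cofactor loss. Change the buffer and lysis method together. If chemical lysis is essential, test both methods on a divided pellet with identical additives. For an unfamiliar enzyme, also confirm resin compatibility with dithionite and compare buffers with and without a fresh addition, since some hydrogenases reportedly lose activity faster without it.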